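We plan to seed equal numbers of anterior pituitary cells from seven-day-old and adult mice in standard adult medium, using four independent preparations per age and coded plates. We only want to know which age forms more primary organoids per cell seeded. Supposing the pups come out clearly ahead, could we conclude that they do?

Most people would worry about wishful counting, but your coded plates take care of that.

You are also judging two populations under conditions tailored to one, which tends to shortchange the other. Adult medium does suppress neonatal organoid formation. Measuring the size of the age gap therefore calls for growing both ages in a reduced medium too, with RSPO1, EGF, p38 inhibitor and cholera toxin.

To give you a false winner, though, the medium would have to favour the pups, and it works against them. Reducing it raises their yield without detectably moving the adults', so it would only widen the lead you are supposing.

Go ahead in standard medium. If the pups clearly win, report that neonatal suspensions form more organoids per cell seeded.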